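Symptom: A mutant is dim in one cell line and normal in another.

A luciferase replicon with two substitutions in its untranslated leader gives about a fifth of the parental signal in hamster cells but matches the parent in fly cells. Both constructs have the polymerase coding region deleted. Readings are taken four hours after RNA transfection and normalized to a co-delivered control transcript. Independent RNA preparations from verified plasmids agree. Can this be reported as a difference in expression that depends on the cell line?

Report the difference as measured, giving the normalized ratio of mutant to parent in each line with its uncertainty. A normal signal can mislead when a replicon copies itself, because polymerase errors can restore wildtype sequence that overtakes the mutant within two or three days. That situation calls for sequencing RNA from the permissive cells. These constructs lack the polymerase, so revertants can neither arise nor be amplified, and the light comes from the RNA you delivered. Go on to the usual RNA decay measurement to distinguish poorer translation from faster turnover.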